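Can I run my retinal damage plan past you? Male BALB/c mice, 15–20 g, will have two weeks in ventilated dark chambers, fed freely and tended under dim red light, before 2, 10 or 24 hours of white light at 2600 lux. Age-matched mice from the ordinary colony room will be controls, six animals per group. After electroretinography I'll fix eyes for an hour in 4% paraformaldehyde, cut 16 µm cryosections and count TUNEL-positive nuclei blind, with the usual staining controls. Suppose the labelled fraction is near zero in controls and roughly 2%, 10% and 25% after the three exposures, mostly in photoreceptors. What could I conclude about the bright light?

TUNEL labels free DNA ends, so it reports fragmentation in dying cells without identifying the route of death. Fixation, sectioning or autofluorescence can add signal, but these would affect identically processed controls too. Near-zero controls and graded labelling concentrated in photoreceptor nuclei make such artefacts unlikely.

The exposed mice also differ from controls in having spent two weeks in darkness. If the bright light did nothing, however, all three exposed groups would show about the same labelling, since they share that history. Darkness would have to kill up to a quarter of the photoreceptors on a schedule that happened to match the exposures. Dark housing is not expected to kill normal photoreceptors, and even assigning the whole 2% in the shortest exposure to it leaves the rise to 25% unexplained. What darkness does is increase rhodopsin content and susceptibility to light, which affects how widely the size of the effect applies. A dark-only group would sharpen the 2% figure but is unnecessary for the main conclusion.

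Timing also deserves consideration, because DNA fragmentation lags injury by hours. If eyes are collected soon after each exposure, longer exposures provide both more light and more time for labelling to develop. The two-hour value could then substantially understate eventual loss. This limits interpretation of the curve's shape, but light remains the cause either way.

These results would support the conclusion that 2600 lux white light causes photoreceptor death in dark-adapted BALB/c mice, with the labelled fraction increasing across 2, 10 and 24 hours of exposure. Reduced electroretinogram a-waves, recorded after equal dark adaptation, would add evidence of functional damage. The percentages describe cells with fragmented DNA at collection, rather than final cell loss, and apply to this sensitised albino model.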